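Dear student,

It seems natural to a cell biologist that the way to choose a culture membrane is to see whether cells thrive on it. But colon cell sheets that thrive in air can collapse once deprived of oxygen and given bacteria. Only then does a collagen-filmed, large-pore support prove its worth.

People breeding the fungus Trichoderma face something comparable. Better enzyme secretors can be indistinguishable from their parent as germlings, yet separable after three days of induction, probably because their advantage counts only at high output. Good and poor options tie when neither is pushed.

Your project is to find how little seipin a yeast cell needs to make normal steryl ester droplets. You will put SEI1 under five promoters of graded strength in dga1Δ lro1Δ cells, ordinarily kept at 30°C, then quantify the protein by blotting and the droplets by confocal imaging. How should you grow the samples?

Any minimum requirement depends on the demand under which you measure it. Your promoters are the competing membranes or fungal clones, and routine culture is the gentle trial. At 30°C there are so few, small droplets that even zero seipin looks only mildly wrong. All five might pass, and you would underestimate the need.

Don't borrow the fungus's long wait. For these yeast the known lever is temperature: 24 hours at 37°C raises steryl ester content and droplet number and makes seipin loss unmistakable, probably partly because there is more to package. Start inositol-free glucose cultures at OD600 0.1, including the parent, sei1Δ and a 30°C set. Check viability, and blot the same cultures that you image. Once warm sei1Δ cells are clearly abnormal, look for the lowest expression that preserves the parental size distribution at 37°C.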